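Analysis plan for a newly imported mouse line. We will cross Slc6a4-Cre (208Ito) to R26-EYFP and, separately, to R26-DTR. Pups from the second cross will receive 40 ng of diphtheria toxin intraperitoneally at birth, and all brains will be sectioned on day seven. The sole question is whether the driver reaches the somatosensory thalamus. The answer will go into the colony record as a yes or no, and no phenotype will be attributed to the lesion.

Score the day-seven sections as planned, looking for thalamic EYFP and for thalamic cell loss relative to toxin-treated Cre-negative littermates. Sections from this age mislead when they are used to argue that a phenotype comes from the thalamus alone, because this cross also loses about half its Tbr1-positive layer 6 neurons, whose faint label at birth has gone by then. Our record only asks whether the thalamus is reached, and additional cortical loss cannot change that answer. We will enter yes if the somatosensory thalamus is labeled and depleted.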